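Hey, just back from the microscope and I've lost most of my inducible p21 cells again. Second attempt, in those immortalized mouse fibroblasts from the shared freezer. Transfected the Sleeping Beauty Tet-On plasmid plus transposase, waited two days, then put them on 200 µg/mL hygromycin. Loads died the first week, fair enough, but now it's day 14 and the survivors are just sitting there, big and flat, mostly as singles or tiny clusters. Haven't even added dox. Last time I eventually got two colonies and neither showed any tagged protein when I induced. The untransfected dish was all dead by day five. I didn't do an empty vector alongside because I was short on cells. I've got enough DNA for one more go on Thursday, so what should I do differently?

My best bet is that p21 is leaking without dox and arresting the cells you want. Big, flat, nondividing cells fit that, as do two colonies that couldn't express it. Leak is worst just after transfection, when each cell holds many plasmid copies.

For Thursday, I'd change these things:

- Use tetracycline-free serum, starting now, since ordinary FBS can contain enough to induce.
- Cut the p21 plasmid to about a fifth, making up the total with carrier DNA, and use roughly one part transposase plasmid to five or ten parts transposon. Fewer copies means less leak, and you'll have DNA left over.
- Run an empty or GFP version of the vector, even in one small well. Start expanding cells today.
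- Split at 48 hours but keep them reasonably dense, and add one-third filtered conditioned medium once they thin out, since isolated fibroblasts often stall.

The control tells you where the fault lies. If it gives healthy colonies and p21 doesn't, it's leak. If both fail, the next suspect is poor delivery or transposition, leaving sparse, drug-damaged survivors. Check a GFP transfection at 24 to 48 hours, electroporate if few cells are green, and verify the transposase prep. Your hygromycin dose looks reasonable given the five-day kill.

Before Thursday, find out how these cells were immortalized, and plate a few hundred untransfected cells without drug to see whether they form colonies. If those also go big and flat over the next week, get an earlier vial or use NIH 3T3. If they carry temperature-sensitive large T, they need 33 °C to keep growing. Occasionally a line was made with Tet-Off and still expresses its activator, tTA, which would drive p21 without dox. If the records are unclear, PCR untransfected cells for tTA. Change host if it's there, since neither tetracycline-free serum nor a tighter Tet promoter would stop it.

When colonies appear, pick a dozen, including slower ones, because the fastest may have lost expression. Freeze early and blot for the tag after 24 hours in 1 µg/mL dox.

Don't bin the current dish yet: stain it for the tag, as positive nuclei without dox would confirm leak. If leak persists at low copy number in cells without tTA, move to a tighter promoter such as TRE3G or add a destabilizing domain to p21.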